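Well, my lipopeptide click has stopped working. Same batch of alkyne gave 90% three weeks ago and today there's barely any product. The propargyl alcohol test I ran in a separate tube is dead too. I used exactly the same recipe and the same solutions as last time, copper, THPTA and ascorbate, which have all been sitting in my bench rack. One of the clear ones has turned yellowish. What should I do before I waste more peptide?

Make fresh sodium ascorbate, because that is almost certainly your yellow tube. It oxidizes in air once dissolved, and after three weeks on the bench there will be too little left to keep copper in its active form. The dead propargyl alcohol test also points to a shared reagent, so there's no reason to suspect your lipopeptide.

Dissolve 20 mg of the solid in 1 mL of water for a 100 mM stock, just before use. The powder should be white or nearly so, and the solution essentially colorless. Don't compensate by adding more of the old stock, since its breakdown products can modify lysine and arginine. Copper sulfate keeps well at room temperature and THPTA is fairly stable, so both are probably fine.

Repeat the propargyl alcohol test with only the ascorbate changed. Premix the copper and THPTA, add them to the alkyne and azide, then add ascorbate last and cap the tube. The pale blue of the copper complex should fade as it is reduced, though that can be hard to see in dilute or colored mixtures. If you have good conversion within an hour or so, go straight back to the recipe that gave you 90%.

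If the control is still dead, remake the THPTA and copper stocks and check the buffer's pH. After that, check the azide by LC-MS or try a fresh aliquot, since it is the other ingredient both reactions share. Keep the peptide out until the control works.

Don't throw away today's reaction. If LC-MS shows that the alkyne is still intact, adding fresh ascorbate and another dose of copper and THPTA will often restart it. Look for oxidation products at +16 first, and if you can't get to it today, freeze it. From now on, make ascorbate on the day or freeze single-use aliquots at −20°C. Keeping a few tubes of preweighed powder by the rack makes that almost effortless.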